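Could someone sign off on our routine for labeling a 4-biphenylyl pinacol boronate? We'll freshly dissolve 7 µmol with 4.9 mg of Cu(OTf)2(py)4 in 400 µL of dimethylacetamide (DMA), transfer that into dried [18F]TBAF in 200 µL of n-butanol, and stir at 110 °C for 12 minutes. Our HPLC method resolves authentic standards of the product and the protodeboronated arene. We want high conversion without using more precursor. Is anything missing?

Best answer: The usual objection is that the protodeboronated arene could hide under your product peak, but your standards show that you can separate it.

My concern is the shared vial. Dissolving two reagents together saves a transfer, but it also settles which components meet first. If the reaction goes better when a different pair has had time together, that convenience lowers the yield even though every quantity on the worksheet is correct.

You are pairing copper with boronate, whereas the pairing that helps is copper with fluoride. Those two probably form a complex that makes transmetalation easier, though that hasn't been proved. At 7 µmol you could get only about half the available conversion, and nothing in the chromatogram would tell you why. It would simply look as though your precursor allowance were too small.

Rewrite the routine so that copper and fluoride are stirred together before any boronate is present. Dissolve the copper complex in 100 µL of DMA and, in a separate vial, the boronate in 300 µL. Add the copper to the fluoride in n-butanol and stir for 5 minutes at room temperature. Then add the boronate, heat for your 12 minutes, cool, and quench with 1 mL of water.

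Five minutes is a working value, and the evidence for doubling is limited to one compound. Run your biphenyl a few times each way before fixing the written procedure.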